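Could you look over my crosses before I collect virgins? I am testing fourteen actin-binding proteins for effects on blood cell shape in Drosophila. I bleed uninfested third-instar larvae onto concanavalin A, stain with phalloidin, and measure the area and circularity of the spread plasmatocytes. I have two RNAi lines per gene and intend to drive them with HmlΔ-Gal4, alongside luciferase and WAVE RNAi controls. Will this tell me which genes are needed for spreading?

HmlΔ-Gal4 with a WAVE control is the standard design, and it fails when the target cells are wasp-induced lamellocytes. Those cells turn Hml off and keep their shape without WAVE, so they call for Tep4-Gal4 and a frl, Rac2 or Cdc42 control. You, however, are scoring plasmatocytes from uninfested larvae. They express HmlΔ-Gal4 and become clearly deformed when WAVE is lost. Set up your crosses as planned, confirm the WAVE phenotype, and pursue genes for which both hairpins differ from the luciferase control.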